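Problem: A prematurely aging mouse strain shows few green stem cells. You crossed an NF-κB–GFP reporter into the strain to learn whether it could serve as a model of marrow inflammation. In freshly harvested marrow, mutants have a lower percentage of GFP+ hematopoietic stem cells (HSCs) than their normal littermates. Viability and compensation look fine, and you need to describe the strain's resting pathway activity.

Possible causes: Signaling may be lower, but it could also be higher. Weak, persistent activity can stay under the reporter's threshold, and strongly activated HSCs may differentiate and stop being counted. When positives are rare, their fraction is roughly the detectable activation rate divided by the sum of the GFP loss rate and the excess exit rate of activated cells. Faster exit alone reduces it.

Remedy:

1. Start with the deciding measurement, which is endogenous activity in fresh cells. Assay phospho-p65 (Ser536) in pooled lineage-negative, Sca-1+, c-Kit+ (LSK) cells. In HSCs, measure Il6 mRNA and surface IL-6R and TLR4.
2. Score GFP separately in each animal's HSCs (CD150+ CD34− LSK) and multipotent progenitors (CD34+ LSK). A shortfall in HSCs relative to progenitors, confined to mutants, fits selective exit.
3. Split LSK cells into paired cultures. Leave one untreated and give the other 200 ng/ml LPS plus 1 µg/ml Pam3CSK4 as starting doses. Read GFP after eight hours. Expect a responsive reporter to light up more than half the cells. Much weaker induction in mutants suggests silencing or impaired signaling.
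4. Sort GFP+ and GFP− HSCs from each genotype and plate 500 in methylcellulose. After twelve days, replate 5,000 cells. Calculate the deficit as 1 − (secondary colonies from GFP+ cells / secondary colonies from GFP− cells).

Reading the outcome: Report reduced signaling only if the endogenous readouts are also reduced. If they are elevated, report increased signaling despite the GFP count. Preserved induction and a larger replating deficit in mutants would then support loss of activated HSCs.

Caution: The evidence for this reversal is limited to normal aging in one reporter line, and neither explanation has been shown directly. It may not apply to your strain, to more sensitive reporters, or to cells that retain their identity on activation. Confirming exit requires fate tracing.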